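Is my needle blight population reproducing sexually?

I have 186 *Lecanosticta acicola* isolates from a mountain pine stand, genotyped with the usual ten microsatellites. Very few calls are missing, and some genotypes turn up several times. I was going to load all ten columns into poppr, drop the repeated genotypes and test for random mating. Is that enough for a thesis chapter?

You could end up calling a randomly mating population clonal, because those ten columns represent at most eight independent loci. MD11 is nested in MD1, and MD6 shares 66 nucleotides with MD10. Each pair is inherited together, yet the permutation test shuffles its members separately. Dropping repeated genotypes does not fix this, and a large sample makes false rejection more likely.

The statistic is r̄d = Σcov(j,k) / Σ√(var(j) × var(k)), summed over locus pairs and calculated from distances between isolates at each locus. Ten markers make 45 pairs. If they are equally variable, two perfectly redundant pairs contribute about 2/45, or 0.04. Incomplete association contributes less.

Here is what I would do.

1. Align the primers or flanking sequences to the assembly to confirm the overlaps and look for adjacent markers. Different contigs do not guarantee independence.
2. Keep either MD1 or MD11, either MD6 or MD10, and the remaining six. This is the step that matters most. Choose by scoring reliability, then completeness, then diversity.
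3. Reassign multilocus genotypes using those eight, and check that `genotype_curve` reaches a plateau.
4. Apply `clonecorrect`.
5. Run `ia(x, sample = 999)` on the full and corrected datasets, and make the corrected one your main result.
6. Rerun with the other member of each pair. The conclusions should match. If significance appears only with both members present, suspect redundancy.
7. If association remains, test within lineages where you have enough isolates, since mixed lineages or recent admixture can also produce it. A few microsatellites may miss admixture, so check ancestry claims with genome-wide SNPs.

The overlaps come from one reference assembly, and the 0.04 is calculated rather than measured, so earlier work with this panel is not necessarily wrong. Comparing your eight-marker and ten-marker results will show how much it matters in your stand.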